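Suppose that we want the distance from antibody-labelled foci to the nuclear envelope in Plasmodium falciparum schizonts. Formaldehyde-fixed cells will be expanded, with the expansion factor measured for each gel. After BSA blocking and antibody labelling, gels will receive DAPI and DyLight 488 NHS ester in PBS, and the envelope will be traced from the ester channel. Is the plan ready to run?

Differences in swelling between gels are the usual concern, but each gel has its own calibration. The weaker point is that a general stain is being trusted to reveal one particular boundary. Such a stain has no single target, and what stands out can depend on the solution that carries it.

Here, plain PBS will emphasise protein-dense structures such as centriolar plaques. A line traced around these and the DNA could be mistaken for the envelope, making the distances unreliable.

The plan needs one change. For unknown reasons, this dye outlines the red cell, parasite and nuclear membranes when diluted in 3% BSA/PBS, and blocking beforehand is no substitute. Apply it at 10 µg/mL in that diluent for 2.5 hours at room temperature. In segmented schizonts, subtracting this channel from DAPI also helps separate neighbouring nuclei. Before measuring distances, compare both diluents on pieces of one gel, and confirm that the BSA piece shows a rim around each nucleus.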